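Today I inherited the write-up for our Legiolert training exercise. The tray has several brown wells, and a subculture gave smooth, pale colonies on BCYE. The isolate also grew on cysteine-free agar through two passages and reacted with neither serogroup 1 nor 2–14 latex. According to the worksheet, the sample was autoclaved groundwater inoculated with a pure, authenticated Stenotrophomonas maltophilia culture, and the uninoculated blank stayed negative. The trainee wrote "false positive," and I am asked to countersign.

Before signing, I should think about when that conclusion goes wrong. In a field sample, the organism in a positive well is unknown. It could be one of the environmental L. pneumophila that form typical colonies, persist sparsely without cysteine, and escape both latex reagents. With such an isolate, I would write "presumptive" and ask for mip qPCR or MALDI-MS, because the two routine tests could be wrong together.

Here I know what went into the tray. The water was autoclaved and then received a single identified organism, so there was no source of living environmental Legionella. The negative blank supports that. S. maltophilia can cross-react in Legiolert, has no need for the cysteine supplement, and would ordinarily be latex-negative. Every observation fits the organism that was added.

The trainee's reading is therefore right, and further identification would answer no open question. I will countersign the result as a false positive caused by the S. maltophilia inoculum, attach the culture record, and file the exercise as complete.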